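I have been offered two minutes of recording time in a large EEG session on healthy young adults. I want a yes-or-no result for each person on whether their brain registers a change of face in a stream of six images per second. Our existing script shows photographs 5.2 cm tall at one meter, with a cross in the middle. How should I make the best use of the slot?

The most valuable change is to make the faces about 12 cm tall. Yours subtend 3°, which weakens the identity response enough that around half of your participants could receive a "no." Twelve centimeters just clears 6.7°, beyond which detection barely improves.

Put the cross just below the nasion, the dip between the eyes, and run two one-minute trials. Support for that exact spot is tentative, so compare it with eye, nose and mouth fixation in a pilot if you can.

Identify the face-change harmonics in the group spectrum and discard multiples of 6 Hz. Within each person, add the segments centered on them and pool occipitotemporal electrodes. Score "yes" when the target lies more than 1.64 standard deviations above the mean of roughly 20 neighboring bins, excluding the adjacent pair and the two most extreme.

Around one person in seven will still miss. Label those results "not detected" and retest at other positions before drawing conclusions about ability.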